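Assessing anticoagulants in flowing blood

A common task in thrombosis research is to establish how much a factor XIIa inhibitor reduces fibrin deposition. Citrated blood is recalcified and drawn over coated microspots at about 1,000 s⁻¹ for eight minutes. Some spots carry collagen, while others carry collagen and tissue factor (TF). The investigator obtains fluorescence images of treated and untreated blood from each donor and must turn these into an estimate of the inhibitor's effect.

The fibrin in these images comes from thrombin generated through both the TF and contact pathways. Collagen alone produces little within eight minutes. Immobilised TF raises production, yet part of that production can still require factor XIIa. Dismissing the TF spot as a bypass control may therefore discard the largest inhibitor effect.

Designate collagen/TF as the primary surface. Starting near 500 pM TF, titrate the coating so that untreated fibrin develops mostly in the final four minutes. Subtract treated from vehicle coverage for every donor and surface, then subtract the collagen difference from the collagen/TF difference. A positive value means that more fibrin was removed with TF present. Present the baselines too, since collagen's low signal may explain some of the contrast and makes percentages unreliable.

Support for this pattern is limited and inconsistent across laboratories. Verify it locally with corn trypsin inhibitor (40 µg/mL at collection), adjusting TF if there is no response. It should not be assumed for venous shear, soluble TF, denser TF coatings or static plasma assays.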